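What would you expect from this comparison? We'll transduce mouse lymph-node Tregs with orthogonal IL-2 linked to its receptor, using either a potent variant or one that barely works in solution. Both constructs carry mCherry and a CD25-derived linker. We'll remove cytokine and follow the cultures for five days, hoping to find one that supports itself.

Both designs hold an activator beside its receptor from the moment they are made. It is tempting to think that such closeness saturates everything, but it only favors binding, and cannot keep a receptor in service. A tight binder probably hastens uptake and breakdown, although this hasn't been demonstrated.

Here the potent variant runs that risk, so predicting a win or a tie would overrate it, and could lead you to drop the useful construct.

Provisionally, expect the soluble order to reverse, with the weak fusion sustaining phospho-STAT5 and growth and the potent one near the starved baseline. One linker can't settle the ranking, so put both ligands on several, including glycine-serine, across 15–26 residues. Include starved and fed wells. Divide the day-five mCherry-positive fraction by the day-one fraction, and accept the leader once Bcl-2 and dye dilution support it.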